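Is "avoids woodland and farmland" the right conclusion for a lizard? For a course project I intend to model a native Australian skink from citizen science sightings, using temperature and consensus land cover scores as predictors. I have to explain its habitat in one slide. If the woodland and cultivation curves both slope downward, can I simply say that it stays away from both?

Not from those curves alone. A low consensus score can mean little cover or disagreement among source maps. For invasive herbs and shrubs in Southeast Asia, MaxEnt suitability mostly drops as scores rise, even across unlike classes, though that is an eyeballed pattern with no test behind it. Skinks are untested, so don't assume either way.

Mask open water, map each pixel's highest class score, and compare it visually with your suitability map. If suitable sites bunch where nothing scores high, title the slide "High suitability in uncertain or mixed cover" and omit avoidance.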